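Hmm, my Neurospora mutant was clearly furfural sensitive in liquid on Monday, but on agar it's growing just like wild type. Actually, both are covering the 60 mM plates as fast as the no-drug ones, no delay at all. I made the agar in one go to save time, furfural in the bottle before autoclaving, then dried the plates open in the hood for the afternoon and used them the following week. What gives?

Most likely there's very little furfural left in those plates. It is volatile and reacts with medium components when heated, so autoclaving, an afternoon open in the hood and a week's storage would all have removed some. A true 60 mM should strongly inhibit even wild type, so these plates tell you nothing about the mutant yet.

Autoclave the medium alone, cool it to about 50 °C, and add furfural in a fume hood just before pouring. For 60 mM you need about 5 mL of neat furfural per litre, which is worth checking against your original calculation. Put the lids on promptly, inoculate the same day and seal the plates. Bag each dose separately, away from the controls, because the vapour travels.

Try 0, 5, 10, 20, 40 and 60 mM, since the full dose may now stall both strains for a day or two. Spot equal numbers of conidia of the same age, and measure from about 12 hours, before Neurospora reaches the edge. Follow the high doses for several days and score the delay and the later extension rate separately, as a mutation can change just one. Include a leftover plate: if wild type races across it but stalls on fresh 60 mM, you have your explanation.

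If fresh plates do nothing either, test your furfural in liquid again and replace it if it's dark brown. If they slow both strains equally, the defect may be specific to germination or submerged growth, so count germinated conidia or stay with the liquid assay.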